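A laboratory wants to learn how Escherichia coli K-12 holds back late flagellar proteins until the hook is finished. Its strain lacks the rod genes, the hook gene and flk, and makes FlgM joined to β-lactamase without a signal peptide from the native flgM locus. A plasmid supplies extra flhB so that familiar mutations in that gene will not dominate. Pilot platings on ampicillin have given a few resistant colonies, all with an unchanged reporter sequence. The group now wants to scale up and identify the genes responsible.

It is tempting to search these colonies for new switch regulators. However, ampicillin selects for β-lactamase in the periplasm, however it arrives. Certain secY missense mutations, called prl alleles, let Sec export proteins that have no signal peptide. With recessive flhB mutants masked, these can make up about half the survivors, and their reporter and flagellar genes look normal.

1. Grow at least ten independent cultures with the extra flhB expressed, and plate about a billion cells from each. Start with bile-salt agar containing 15 µg/mL ampicillin, calibrated against the parent. Replica-plate to remove background, keeping both large and small colonies.
2. Delete fliP in every isolate. This is the decisive test, because resistance that persists does not need flagellar export. In such isolates, sequence secY and look for deletions joining the upstream flgA signal peptide to the reporter. Linkage to markers near secY, flhBAE and fliE–fliR speeds the sorting.
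3. In the remainder, sequence fliQ, fliP and fliR. A partly defective export pore probably slows FliK enough for it to act on FlhB with no rod or hook present. Delete fliK and, separately, restore flk. Either change should stop late export in a pore mutant, whereas mutants lacking FlhB's cleaved domain do not need FliK. A need for FliK is therefore no proof that a structure was built.
4. Measure ampicillin minimum inhibitory concentrations with the early reporters FlgE-Bla and FliK-Bla in a rodless background. Most pore mutants give reduced values, although a normal value does not exclude one.
5. If an allele recurs independently, test whether it is recessive. If so, supply that wild-type gene too and select again.

These expectations rest on limited Salmonella evidence, so use step 2 to establish the proportions in E. coli. The slowing of FliK is inferred and has not been measured directly.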